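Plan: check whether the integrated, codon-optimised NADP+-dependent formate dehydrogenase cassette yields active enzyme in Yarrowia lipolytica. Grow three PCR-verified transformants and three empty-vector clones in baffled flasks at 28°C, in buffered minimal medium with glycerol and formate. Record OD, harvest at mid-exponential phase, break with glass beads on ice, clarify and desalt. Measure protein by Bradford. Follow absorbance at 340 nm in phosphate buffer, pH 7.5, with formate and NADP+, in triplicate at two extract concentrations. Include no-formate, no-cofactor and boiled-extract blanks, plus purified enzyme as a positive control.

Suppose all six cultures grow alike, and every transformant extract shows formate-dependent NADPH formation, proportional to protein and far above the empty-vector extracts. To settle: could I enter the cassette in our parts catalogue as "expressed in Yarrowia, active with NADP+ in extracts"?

The main competing explanation is the host's own formate dehydrogenase activity. Yarrowia has several native genes for it, and formate in the medium is likely to induce them. Those enzymes are expected to prefer NAD+, however, and your empty-vector clones experience the same medium and are harvested at the same phase. Any native activity with NADP+ should therefore appear in their extracts too, and your transformants are far above that level.

Absorbance at 340 nm cannot distinguish NADH from NADPH, so stray NAD+ deserves a thought. Desalting removes most cellular cofactor, and the no-cofactor blank tests what remains. NAD+ contaminating the reagent, or generated from NADP+ by phosphatases, would be equally available to the empty-vector extracts. Other dehydrogenases acting on residual glycerol or metabolites would show up without formate, so they cannot explain a formate-dependent rate.

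Could the transformants have a different native background from the controls? Faster formate consumption might alter induction, but it would more plausibly lower it than raise it, and similar growth argues against a large physiological difference. An insertion that happened to activate a host gene is also a poor explanation for the same result in all three transformants. Differences in bead breakage are largely handled by normalising to protein, while any Bradford bias should be similar across such closely matched extracts. Proportionality to protein and the boiled blank further support an enzymatic reaction.

The lack of a growth advantage does not count against the entry, since cells growing on glycerol need not be limited by NADPH. Nor does your wording claim flux in living cells or a preference for NADP+ over NAD+. Cassette-dependent activity is itself evidence of expression, so a blot is unnecessary.

Given those results, I would go ahead as planned and enter the cassette as "expressed in Yarrowia, active with NADP+ in extracts". I am confident that the risk of host activity or an assay artefact accounting for that pattern is small.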